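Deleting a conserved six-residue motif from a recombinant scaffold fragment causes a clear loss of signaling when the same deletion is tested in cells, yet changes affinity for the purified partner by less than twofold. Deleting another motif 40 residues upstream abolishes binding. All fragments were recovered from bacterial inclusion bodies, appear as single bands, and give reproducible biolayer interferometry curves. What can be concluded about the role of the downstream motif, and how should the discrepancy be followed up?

The downstream motif is needed for signaling in cells, and the upstream motif is probably the main binding site. You cannot yet conclude that the downstream motif contributes little to binding, because inclusion body recovery normally involves denaturation. Even an apparently disordered fragment may need local structure to engage two motifs together, and removing denaturant may not restore it. The upstream anchor would still bind, making wild type resemble the deletion.

This may not apply to your scaffold, but test it first. Purify small batches of wild type and both deletions from the soluble fraction, using a solubility tag if needed and avoiding urea, guanidine and heat. Single bands and reproducible curves do not establish that the protein is monomeric or correctly folded, so check gel filtration and intact mass, adding circular dichroism if you expect a fold. Compare native and refolded material in solution by ITC, because surface avidity can mask differences. Compare off rates too, as similar affinities can hide different complex lifetimes.

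If a labeled downstream peptide binds the partner, use competition fluorescence polarization to measure occupancy of its pocket, since overall affinity can conceal most of the defect. Much stronger competition by native wild type, with a larger deletion effect, would implicate the preparation.

Meanwhile, check that the cellular mutant matches wild type in abundance and localization, ideally near endogenous levels in a knockout background. Then compare the deletion with a six-residue alanine or glycine/serine replacement. If replacement restores signaling, spacing matters more than sequence. If it does not, use single substitutions to find the critical residues.

If native material behaves like refolded, the motif may recruit another protein, position the bound partner for activity, or need a modification such as phosphorylation, which bacterial material would lack. Co-immunoprecipitate the known partner with wild type and both deletions. If the downstream mutant loses association, suspect a modification or cofactor that strengthens binding in cells. Look for modified residues by mass spectrometry, then measure binding with the appropriately modified fragment, since phosphomimetics often fail. If association persists, look for a second partner by comparing wild type and mutant in affinity purification or proximity labeling, with and without stimulation. If the partner is an enzyme, also test activity or substrate turnover directly.

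For now, report the motif as required for signaling, with its contribution to binding unresolved.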